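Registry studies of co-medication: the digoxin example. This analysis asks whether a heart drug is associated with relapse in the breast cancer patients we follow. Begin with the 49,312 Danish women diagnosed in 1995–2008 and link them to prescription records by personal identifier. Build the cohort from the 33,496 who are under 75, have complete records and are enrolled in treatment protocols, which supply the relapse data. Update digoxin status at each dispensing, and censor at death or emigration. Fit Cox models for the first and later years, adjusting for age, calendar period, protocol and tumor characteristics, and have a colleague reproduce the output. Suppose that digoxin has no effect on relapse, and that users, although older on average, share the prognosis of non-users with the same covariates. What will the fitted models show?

Let's start with what the Cox model compares. At each relapse, we look at the women still under observation and ask whether current digoxin users are relapsing faster than non-users with the same covariates. We have stipulated that the drug does nothing and that those women share a prognosis, so any systematic departure from a hazard ratio of one would have to come from the design.

Could the age cutoff do it? Digoxin use rises steeply with age, so excluding women aged 75 and over removes a large share of users. But we are selecting on a baseline characteristic, applying the same rule to both groups and adjusting for age among those who remain. To create an association, selection would have to retain users and non-users with different relapse risks at the same covariate values, and an age limit does not do that. Nor is there a true effect for it to hide. We lose precision and the ability to speak about older women.

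Next we check the timing. If we labelled a woman as a user from diagnosis because she filled a prescription three years later, we would credit digoxin with three guaranteed relapse-free years. Updating status at dispensing avoids this, because those years count as unexposed.

Finally, users may die sooner of heart disease, leaving fewer who ever relapse. That would affect cumulative incidence, but by censoring at death we estimate the relapse hazard among women still alive. Under our assumption of equal prognosis, that hazard is the same in both groups.

So we expect adjusted hazard ratios close to 1 in both the first year and later years, with departures reflecting sampling error. The first-year interval will probably be wider because it rests on fewer relapses among users. The models should correctly show no association in protocol-treated women under 75.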